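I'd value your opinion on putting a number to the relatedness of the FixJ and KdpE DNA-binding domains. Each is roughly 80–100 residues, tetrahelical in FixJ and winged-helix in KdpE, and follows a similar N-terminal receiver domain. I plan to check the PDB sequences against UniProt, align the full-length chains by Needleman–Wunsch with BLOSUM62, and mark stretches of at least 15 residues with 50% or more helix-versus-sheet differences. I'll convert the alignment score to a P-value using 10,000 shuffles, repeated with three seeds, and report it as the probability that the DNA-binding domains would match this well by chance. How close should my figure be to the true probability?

I'll start with what contributes to the score. Needleman–Wunsch sums over both entire chains, including about 120 residues of homologous receiver domain. At roughly 30% identity, I'd estimate that the receivers contribute 100–180 BLOSUM62 points. Two dissimilar DNA-binding domains of 80–100 residues might contribute around zero after gap penalties, give or take a few tens. Shuffling destroys the receiver similarity along with everything else, leaving scores with a standard deviation of perhaps 15–20. The receivers alone could therefore put the real score some five to ten standard deviations above the shuffled mean, even with unrelated tails attached.

The test then runs out of resolution. With 10,000 shuffles, I'd expect none to reach the observed score, giving the floor of about 0.0001. All three seeds would agree because they all detect the same receiver homology. Marking the helix-versus-sheet stretches doesn't help, since it changes neither the score nor what is shuffled.

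I also wonder whether the receivers could drag the neighbouring sequence into a convincing-looking alignment. A global alignment will pair the tails regardless, but a few favourable linker matches would add only perhaps 10–20 points. That is minor beside the receivers' own contribution, which would remain even if every residue were aligned correctly.

So I don't expect your figure to be close. It will probably be about 0.0001 or reported as below that, and it describes the full-length proteins. The probability for the DNA-binding domains could be orders of magnitude larger and may be nonsignificant, although their shared helix-turn-helix could provide some real signal. To find it, I'd cut both sequences at structurally defined domain boundaries, exclude the receivers and linkers, and align, shuffle and realign only the DNA-binding domains with identical scoring settings. I'd report that as the chance of an equal or better score between sequences of those lengths and compositions.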